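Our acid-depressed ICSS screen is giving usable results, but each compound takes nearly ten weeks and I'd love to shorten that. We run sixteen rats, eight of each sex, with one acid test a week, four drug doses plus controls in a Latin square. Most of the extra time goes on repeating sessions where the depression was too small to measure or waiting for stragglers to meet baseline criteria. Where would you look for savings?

I'd start with the repeated sessions. Repeating a test because the depression was small selects on the outcome, which exaggerates the acid effect and can discard real analgesia. Qualify each rat once beforehand, perhaps requiring a 25% drop in total stimulations, then repeat only for documented technical failures. A mixed model will handle the occasional gap.

Split the weak responses and stragglers by sex. Males can need more acid (roughly 5.4% versus 1.8% in Fischer 344 rats), while 5.4% can leave females below baseline for weeks and should be avoided in them. This may not hold in your rats, so pilot ascending concentrations in each sex, matching partial drops in maximal rate and confirming full recovery. If concentrations differ, analyse the sexes separately.

If weak responses are common in both sexes, check the acid. Make it fresh, confirm its pH, standardise the IP injection and test within about 30 minutes, before the effect fades. Scattered failures suggest misplaced injections, whole bad days suggest the solution, and a steady decline suggests adaptation to repeated acid.

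Next, let each rat start its sequence as soon as it is stable, keeping the sexes and dose orders roughly balanced over time. Two to four trained spares help, as does continuing baseline sessions between compounds so nobody needs retraining.

Run drug-alone and vehicle-alone controls on another day of the same week, washout permitting. Four doses plus vehicle then need only five acid weeks, so about six weeks per compound is realistic.

If that is still too slow, screen with three doses, or test the highest dose that leaves ICSS itself intact against vehicle and give only hits a full curve. I'd keep acid weekly, since closer spacing adds welfare cost and risks carryover.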